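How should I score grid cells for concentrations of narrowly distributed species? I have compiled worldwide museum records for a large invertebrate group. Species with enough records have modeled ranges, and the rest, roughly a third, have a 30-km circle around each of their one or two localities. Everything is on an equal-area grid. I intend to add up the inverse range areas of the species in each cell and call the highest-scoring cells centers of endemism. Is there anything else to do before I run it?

The third of your species drawn as circles will control this map. A circle's 2,827 km² usually understates the real range, yet under 1/A it counts 35 times as much as a species occupying 100,000 km². Places that collectors visited will show up as little hotspots.

Keep all species, but sum w = 1/(A + c), where A is range area, starting at c = 60,000 km². That is about twenty circles' worth of area, and it reduces the ratio to 2.5. The constant must be this big to reach the ranges those species might really have. A minimum area of one or two circles barely helps.

Draw the top 10% of land for c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Take the smallest value at which isolated circular specks mostly fade while well-documented small centers survive, and report which centers depend on it. This comparison matters because 60,000 was chosen by eye and has not been validated against true ranges. Finally, look for leftover bias against a smoothed map of record density.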